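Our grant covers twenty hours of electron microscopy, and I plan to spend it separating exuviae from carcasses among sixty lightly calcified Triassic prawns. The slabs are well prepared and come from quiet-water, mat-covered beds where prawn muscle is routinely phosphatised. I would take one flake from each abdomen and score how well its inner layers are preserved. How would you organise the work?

Sort the whole prawns by muscle before removing any flakes. Unlike what the lobster rule predicts, thin exuviae can remain fully laminated, so good layering does not make a carcass probable.

Examine each under ordinary and 365 nm light, checking empty-looking bodies at several points against normalised emission spectra of local muscle and cuticle. Muscle identifies a carcass. Its confirmed absence from a well-exposed body identifies a moult, especially when the carapace alone is lost. Anything else stays indeterminate.

Evidence on lamination is limited, so use your hours to compare the sorted groups.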